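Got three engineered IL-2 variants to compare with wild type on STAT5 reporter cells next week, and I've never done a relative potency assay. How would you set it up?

I'd run full curves of all three variants alongside wild type on every plate, in duplicate, on three separate days. Do a tenfold range-finder from 100 nM first, since engineered variants can shift by orders of magnitude, then use ten three- or fourfold dilutions covering both plateaus. Include unstimulated wells, verify protein concentrations by one method, and dilute in medium containing serum or 0.1% BSA to prevent adsorption.

Start with about 50,000 cells per well in 96-well plates, reading luciferase at five to six hours or SEAP at 20 to 24. Read full curves at a second time too, say 24 hours for luciferase or eight for SEAP, since a slower variant may keep gaining apparent potency as reporter accumulates. If the cells grow in IL-2, wash and rest them without it for at least four hours.

Fit four-parameter curves. If slopes and plateaus agree, share them and divide the wild-type EC50 by the variant's, using molar concentrations. Report the geometric mean ratio with a 95% confidence interval and the readout time, giving both ratios if they consistently differ between times. If the shapes differ, report EC50 and maximum separately.

Before starting, check whether your cells express CD25. A variant designed to avoid it can look very weak on CD25-positive cells yet match wild type on cells with only the beta and gamma chains. If selectivity is the aim, test both, or measure phospho-STAT5 by flow in PBMCs, comparing Tregs with CD8 and NK cells.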